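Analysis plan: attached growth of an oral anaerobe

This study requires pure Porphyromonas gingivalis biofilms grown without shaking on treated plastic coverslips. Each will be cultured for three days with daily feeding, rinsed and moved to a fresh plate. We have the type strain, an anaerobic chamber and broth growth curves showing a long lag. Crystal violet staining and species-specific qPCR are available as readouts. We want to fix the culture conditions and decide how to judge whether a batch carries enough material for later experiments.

Our default starting A600 will be 0.01. The long lag and repeated feeding might seem to call for 0.1 to 0.3, but a dense inoculum can leave less attached P. gingivalis, or none at all. A light one establishes well despite the medium changes. This trend comes from one laboratory and has no established size, threshold or cause, so we will verify it locally.

1. Brain heart infusion with hemin and menadione will be pre-reduced for at least 48 hours.
2. Three independent 48-hour anaerobic cultures will each be washed once in PBS and resuspended in that medium.
3. Each will be seeded at 0.003, 0.01, 0.03, 0.1 and 0.3, using the formula stock volume = target A600 × final volume ÷ stock A600. Medium-only coverslips will serve as blanks.
4. Plates will remain anaerobic for 72 hours, with about three-quarters of the medium exchanged daily.
5. Coverslips will be rinsed gently, once, in PBS. The primary outcome will be retained crystal violet minus the blank, plotted against starting density for each culture.
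6. Parallel coverslips will be checked by qPCR. A good 25 mm coverslip should carry on the order of a billion cells, although this estimate includes dead cells and extracellular DNA.

We will adopt the density that gives consistently strong retained staining. Broth turbidity will be used only to diagnose failures. A bare coverslip in a turbid well suggests failed attachment, and our first response will be to lower the inoculum. A bare coverslip in a clear well suggests failed growth, and will prompt checks of viability and anaerobiosis.

The density series will be repeated after any change of strain, medium, surface or duration. Other species and mixed communities will have their densities set separately.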